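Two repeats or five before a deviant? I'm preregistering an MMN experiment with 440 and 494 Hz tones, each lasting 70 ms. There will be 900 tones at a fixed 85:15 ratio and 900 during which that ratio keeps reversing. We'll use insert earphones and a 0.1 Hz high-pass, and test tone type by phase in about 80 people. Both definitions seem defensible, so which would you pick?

Best answer: Notice that your hypothesis involves four means, and your definition controls how much data each receives. Whenever independent means are added or subtracted, all their uncertainties contribute. For single-trial noise σ, the standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄). Tight eligibility shrinks every n at once, which hurts most when the contrast is small.

In your case, residual drift raises σ, while five repeats leave each n near 60. That is plenty for finding an MMN, but it invites a false negative on the interaction you actually care about.

Pick two. With filtering this gentle, it can expose a larger stable-phase mismatch that five misses, although it isn't established as the best possible cutoff. For N independent tones with probabilities p and q, a minimum run of k gives about N(pᵏq + qᵏp) deviants. You should get around 115 per phase, with nearly 30% less measurement error. Verify that in your actual sequences.

In the preregistration, define deviants as pitch changes following at least two identical tones, and standards as the third tone of each run, in both phases. Cover central electrodes around and just before 200 ms, and list the five-repeat definition as a sensitivity analysis.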